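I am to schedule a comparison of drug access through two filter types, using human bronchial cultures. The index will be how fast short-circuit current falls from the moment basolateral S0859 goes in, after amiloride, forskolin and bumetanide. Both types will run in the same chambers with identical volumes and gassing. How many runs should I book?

Unequal mixing is the obvious worry, but identical chambers and gassing cover that.

What bothers me is using a drug as though it had one effect. Anything else it reaches gets folded into my number. Clodronate liposomes aimed at abdominal macrophages also kill liver macrophages, and the abdomen can get all the credit.

My unintended responder is probably calcium-activated chloride channels: S0859 gives a small, brief rise that survives CFTR block and is inhibited by CaCCinh-A01. I could mistake the resulting lag for slow passage through the filter.

So I'll book a pilot before fixing numbers, with CFTRinh-172-treated inserts on each filter to time the rise. My fits will start after it. If I need earlier points, I'll try CaCCinh-A01, verifying that it removes the rise and preserves CFTR current. I'll subtract blocked traces only if they regain baseline, since any sustained fall is inhibition that I'd be throwing away.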